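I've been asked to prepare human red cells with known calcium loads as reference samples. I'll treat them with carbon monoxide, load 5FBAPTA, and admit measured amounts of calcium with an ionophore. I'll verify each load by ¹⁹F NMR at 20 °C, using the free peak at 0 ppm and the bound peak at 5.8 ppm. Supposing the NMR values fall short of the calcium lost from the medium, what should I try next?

I would be balancing a budget with a detector that recognizes the product in just one guise. Anything converted to another guise would look like a loss. Bacterial typing has this weakness: the standard markers for livestock Staphylococcus aureus CC398 miss an animal lineage in China, which then disappears from the livestock total.

So what does my bound peak leave out? These cells are packed with hemoglobin, and some calcium complex probably binds to it. Whatever its exact identity, there is a third, calcium-carrying species whose signal flattens into the baseline at 20 °C. I could blame poor entry, add more calcium, and end up with standards holding more than their labels say.

That species may account for a third of the chelated calcium, but the estimate is loose, so I need my own measurement. I'll wash in calcium-free saline, freeze and thaw, and take relaxed spectra at 37 °C, making sure that baseline correction spares the broad peak near 7.3 ppm. It should grow with calcium entry, and the three peaks together should account for the chelator loaded. Then I'll recalculate each load with both the 5.8 and 7.3 ppm areas counted as calcium-bound.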